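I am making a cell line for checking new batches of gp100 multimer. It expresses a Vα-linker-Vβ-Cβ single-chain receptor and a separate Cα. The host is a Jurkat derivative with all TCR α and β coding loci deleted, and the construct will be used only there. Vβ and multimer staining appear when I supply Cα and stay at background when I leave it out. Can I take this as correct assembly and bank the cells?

Yes, that is the right reading. These receptors become harder to interpret when a full-length α chain is present. That chain can lend its Cα or substitute its Vα, and testing it without competing partners exaggerates how much it would do so in ordinary T cells. A construct headed for donor cells therefore needs testing under competition, along with a CDR3α-silenced version to reveal replacement.

Your host has lost its α loci, you have added no full-length α, and the receptor is going nowhere else. The only Cα available is the one you supplied, and the only Vα belongs to the construct. Your comparison with and without Cα already answers the question.

Finish with the usual checks for a staining reagent. Gate on live single cells, and confirm that an irrelevant multimer and the untransduced host both give background staining. Titrate a trusted gp100 batch to choose a working concentration. Then sort or clone a uniform population, verify that expression holds over passage, and freeze the bank. Stain a thawed vial before putting it into routine use.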